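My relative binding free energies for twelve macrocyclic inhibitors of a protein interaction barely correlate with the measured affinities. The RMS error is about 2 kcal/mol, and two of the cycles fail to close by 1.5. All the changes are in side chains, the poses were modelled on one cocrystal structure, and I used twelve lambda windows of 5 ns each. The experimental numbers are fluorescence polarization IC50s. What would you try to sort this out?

I'd tackle sampling first, because neither the assay nor force-field inaccuracy can explain cycles that fail to close. The likeliest culprit is slow rearrangement of the ring or side chains, followed by poor lambda overlap.

Start with your existing data for the two bad cycles. Compare first-half and second-half estimates, inspect ring and side-chain torsions in both legs, and look for neighbouring overlaps below about 0.03. Check atom mappings and any net charge changes too. Then rerun the suspect edges in triplicate at 15 to 20 ns per window, using replica exchange with REST2 for stuck torsions and 20 to 24 windows for poor overlap.

If the cycles close but the errors remain, run enhanced sampling on a few free ligands, since side chains can change how well the ring is preorganised. Next, try alternative poses and protonation states for the outliers, and then a second force field.

Meanwhile, ask for the assay curves. Fluorescence polarization IC50s level off for tight binders, at a limit set by probe affinity and protein concentration, so SPR on a few compounds would help. If the affinities span only 1 to 2 kcal/mol, even good calculations will correlate poorly, and RMS error is the better guide.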